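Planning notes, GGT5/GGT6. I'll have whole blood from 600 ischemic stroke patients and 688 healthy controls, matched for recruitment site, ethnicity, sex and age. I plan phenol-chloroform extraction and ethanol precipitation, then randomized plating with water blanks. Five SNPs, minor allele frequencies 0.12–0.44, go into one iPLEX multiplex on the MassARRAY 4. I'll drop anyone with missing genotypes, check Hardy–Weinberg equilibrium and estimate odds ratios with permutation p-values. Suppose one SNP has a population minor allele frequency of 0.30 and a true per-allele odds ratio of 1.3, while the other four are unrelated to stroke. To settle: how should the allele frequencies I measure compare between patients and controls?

The associated SNP should have a minor allele frequency near 0.30 in controls and 0.36 in patients. Control allele odds are 0.30/0.70, or 0.43, and multiplying by 1.3 gives 0.56, which corresponds to a frequency of 0.358. With about 1,200 patient and 1,376 control chromosomes, the standard error of the difference is roughly 0.019, so the expected gap is about three standard errors. The other four SNPs should differ only by sampling, usually by less than 0.03–0.04.

Could inconsistent genotype calls create or hide a gap that size? To create one, errors or failed calls would have to fall differently on patients and controls. Both groups supply whole blood, undergo the same extraction and are randomized across plates, so a poor plate or drifting cluster affects them alike. Errors shared by both groups tend to pull the odds ratio toward 1, but a five-SNP iPLEX assay is undemanding, and miscalls typically run below about 1%. Even miscalling 1% of alleles in each direction would only shrink the gap from 0.058 to 0.057, far less than sampling moves it. Dropping a few percent of participants for missing calls costs a little precision, and the blanks and Hardy–Weinberg check in controls should expose contamination or gross allele dropout.

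Genotyping error is therefore too small to alter the prediction, and the plan stands. I expect the minor allele to be about six percentage points more common in patients at the one SNP, with an odds ratio near 1.3 and a 95% interval of roughly 1.1–1.5. Power is roughly 88% at p < 0.05, or 70% after correcting for five tests. The other four should show similar frequencies in both groups, with odds ratios near 1.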